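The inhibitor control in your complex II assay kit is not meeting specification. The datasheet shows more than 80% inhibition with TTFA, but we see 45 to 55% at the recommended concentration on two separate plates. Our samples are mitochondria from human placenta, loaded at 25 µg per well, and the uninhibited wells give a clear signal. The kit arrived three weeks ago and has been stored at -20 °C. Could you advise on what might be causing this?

The likeliest cause is background dye reduction by your sample, which TTFA cannot block. Three weeks at -20 °C should be fine for components labelled for that temperature.

1. Placental preparations can contain other reductases and residual blood that interfere with the signal. Wash the mitochondria again, avoid DTT and mercaptoethanol, and subtract the rate remaining with 20 mM malonate.

2. The 25 µg load may be too high. If uninhibited wells exhaust the dye, their rate is underestimated and inhibition looks weaker. Use less protein and fit only the early linear portion.

3. The TTFA may have precipitated or had too little contact time. Warm it to room temperature, vortex until clear and preincubate with the sample for ten minutes, or make a fresh stock.

You can distinguish these on one plate by running 5, 10 and 25 µg, each with vehicle, kit TTFA, malonate and, if available, fresh TTFA. Substantial activity with malonate indicates background, better inhibition at lower loads indicates excess sample, and improvement with fresh TTFA implicates the vial.

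If only malonate gives full inhibition, your signal is still complex II and you can use malonate as your control, since TTFA inhibition is often incomplete and varies with the sample. Added quinone can also compete with TTFA, so check that the quinone reagent was diluted as directed. If TTFA also fails on the datasheet's reference material, send us the lot number and raw traces so we can look into a replacement.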